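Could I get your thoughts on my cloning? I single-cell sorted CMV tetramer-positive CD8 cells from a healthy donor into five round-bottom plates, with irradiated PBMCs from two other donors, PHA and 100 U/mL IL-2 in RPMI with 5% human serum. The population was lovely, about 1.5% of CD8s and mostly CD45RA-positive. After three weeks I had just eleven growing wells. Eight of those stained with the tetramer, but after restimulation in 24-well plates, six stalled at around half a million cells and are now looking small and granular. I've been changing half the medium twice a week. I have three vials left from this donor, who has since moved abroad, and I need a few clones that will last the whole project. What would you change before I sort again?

I'd change which cells you sort. CD45RA-positive CMV-specific cells are mostly TEMRA, which often clone poorly and stall like yours. Thaw one vial, rest it overnight and sort the tetramer-positive, CD28-positive, CD57-negative minority. If they're scarce, expand with peptide for 10 to 14 days first, freezing some as backup.

Culture conditions may contribute too. Use 10% human serum, add 5 ng/mL each of IL-7 and IL-15, and restimulate with fresh feeders no more than fortnightly. Rehearse on another donor first, because if ordinary memory CD8s also clone below about 10%, the serum, feeders or sorter need attention.

Freeze good clones early, and sequence the TCRs from all eight existing ones now, including the stalled six. Expressing those in fresh T cells gives you a supply that outlasts the vials.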